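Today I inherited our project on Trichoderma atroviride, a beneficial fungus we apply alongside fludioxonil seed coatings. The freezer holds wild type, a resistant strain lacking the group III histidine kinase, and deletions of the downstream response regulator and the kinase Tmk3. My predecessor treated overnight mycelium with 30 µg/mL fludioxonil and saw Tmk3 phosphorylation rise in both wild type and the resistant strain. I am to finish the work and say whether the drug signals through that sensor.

I should repeat the comparison across doses scaled to growth inhibition before deciding anything about the sensor. The existing blot seems to make it dispensable, but a large excess of drug can enter a pathway by another route, even in a mutant that grows happily on it.

First, I will estimate the concentration that inhibits wild-type growth by 90%, the IC90, and divide every dose by it, including the inherited 30 µg/mL. A plate estimate will be only a rough guide for my flasks.

Second comes the decisive experiment. Both strains get vehicle and about 1, 10 and 100 times the IC90. If excess drug explains the old blot, the mutant should stay flat at the lower doses and respond partly at the top.

Third, I will judge dependence at the lowest doses that clearly activate wild type and report the range where it holds. If the mutant responds fully even there, the sensor really is dispensable for this response.

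Fourth, the downstream deletions get the highest dose. Loss of induction without the response regulator would suggest that the extra input enters at or above it, though the mechanism would remain unknown.

Fifth, I will measure target transcripts as well as phosphorylation throughout. Each strain needs comparing with its own vehicle and with untreated wild type, because deletion can raise resting phosphorylation without moving transcripts.

Sixth, I will score growth separately for all four strains. A downstream mutant can lose induction and remain drug-sensitive, so one readout cannot stand in for the other.

Seventh, wherever the sensor mutant stays flat, I will use osmotic shock to confirm that its pathway can still fire.

I cannot assume that a bypass starts at a hundredfold in Trichoderma, since the evidence for that figure is narrow. My own series must settle it, and I will rerun it if culture age, medium or exposure time changes.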